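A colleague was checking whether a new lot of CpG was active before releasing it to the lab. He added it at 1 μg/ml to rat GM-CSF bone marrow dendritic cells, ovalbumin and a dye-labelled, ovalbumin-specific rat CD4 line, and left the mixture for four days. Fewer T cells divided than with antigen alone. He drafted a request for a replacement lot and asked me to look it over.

Calling this lot inactive could mean discarding CpG that works. Inert material should leave proliferation near baseline. In mouse cultures of this kind, active CpG drives it lower by inducing prostaglandin E2 together with nitric oxide. Rat cells need their own validation, so I recommended testing that explanation directly.

He should plate vehicle and CpG, with and without antigen, under four treatments: solvent, L-NMMA at 40 μM, indomethacin at 10 μM, and the combination. The combination matters most, as blocking NO synthase leaves cyclooxygenase products free to suppress. Extra IL-2 is no substitute.

After four days he should count live, divided cells and express each count relative to antigen alone under the same treatment. Nitrite and PGE2 measurements will show whether the doses need adjusting for rat cells. Mediator induction plus rescue would support an active lot.

I also asked him to keep the uninhibited results in his report. Strong rescued growth does not certify a good adjuvant, and heavy suppression may be a warning, although support for that is limited. Only immunisation can settle it.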